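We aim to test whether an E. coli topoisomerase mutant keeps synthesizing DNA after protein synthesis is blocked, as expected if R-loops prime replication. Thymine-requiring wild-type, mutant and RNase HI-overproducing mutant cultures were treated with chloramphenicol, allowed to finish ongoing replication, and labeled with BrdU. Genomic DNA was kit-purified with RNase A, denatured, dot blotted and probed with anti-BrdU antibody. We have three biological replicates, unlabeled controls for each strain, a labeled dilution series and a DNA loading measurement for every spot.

Most analysts would begin by comparing background-corrected spot intensities across the strains, and that is the right approach here.

These strains would need more care on a blot probed for hybrids with S9.6. That antibody also binds double-stranded RNA, which can persist through kit purification and can rise and fall with the mutation and its rescue. One would then treat all samples with RNase III and score only what RNase H additionally removes. Our probe, however, recognizes BrdU incorporated into DNA. Leftover RNA carries no such label, so the extra digests are unnecessary.

We will subtract each strain's unlabeled control from its labeled spots and confirm that the readings lie within the linear part of the dilution series. Each value will be divided by its DNA loading measurement. We will then plot individual replicates and strain means, comparing the mutant with both wild type and the overproducer.

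Higher incorporation in the mutant that falls with extra RNase HI will be reported as RNase HI-sensitive DNA synthesis, consistent with priming by R-loops.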